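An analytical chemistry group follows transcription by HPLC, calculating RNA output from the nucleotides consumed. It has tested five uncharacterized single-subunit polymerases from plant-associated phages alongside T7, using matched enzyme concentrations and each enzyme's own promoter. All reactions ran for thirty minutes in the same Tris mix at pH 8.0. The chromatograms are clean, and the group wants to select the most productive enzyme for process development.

Nucleotide consumption equals time multiplied by the average rate at the reaction's pH. These chromatograms therefore rank peak productivity only if every enzyme is equally close to its optimum. A phage polymerase peaking sharply near 6.5 breaks that assumption, appearing around two- to sixfold too weak and possibly recovering little at 7.0.

Repeat all reactions in MES at 6.5 and HEPES at 7.5 before selecting. Rank by each enzyme's greatest blank-corrected consumption divided by T7's greatest. Evidence for such peaks is slim, so let these paired reactions decide.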